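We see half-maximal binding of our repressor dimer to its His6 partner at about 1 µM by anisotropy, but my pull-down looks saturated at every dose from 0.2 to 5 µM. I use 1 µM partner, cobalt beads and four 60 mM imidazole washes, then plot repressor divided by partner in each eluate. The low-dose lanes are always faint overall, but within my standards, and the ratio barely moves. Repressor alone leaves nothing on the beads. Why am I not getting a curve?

Dividing by recovered partner is probably cancelling your curve. On cobalt, 60 mM imidazole can strip a singly His6-tagged partner, while the complex may hold on, perhaps because a repressor dimer bridges two tagged partners. Mostly complex survives, so the ratio stays fixed and low doses simply give fainter lanes.

To check, run partner alone and look for it in the washes. On your existing gels, plot repressor without dividing, since partner input was fixed, and plot recovered partner separately. Both should rise with dose.

Repeat with two or three quick, cold washes at 5 to 10 mM imidazole, confirming a clean repressor-only control. Divide by partner only if its recovery matches the partner-only lane at every dose. If partner still leaks, use Ni-NTA or biotinylated partner on streptavidin. Extend to about 20 µM repressor and fit allowing for depletion, but trust anisotropy for the affinity, since the pull-down reflects retention as well as binding.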